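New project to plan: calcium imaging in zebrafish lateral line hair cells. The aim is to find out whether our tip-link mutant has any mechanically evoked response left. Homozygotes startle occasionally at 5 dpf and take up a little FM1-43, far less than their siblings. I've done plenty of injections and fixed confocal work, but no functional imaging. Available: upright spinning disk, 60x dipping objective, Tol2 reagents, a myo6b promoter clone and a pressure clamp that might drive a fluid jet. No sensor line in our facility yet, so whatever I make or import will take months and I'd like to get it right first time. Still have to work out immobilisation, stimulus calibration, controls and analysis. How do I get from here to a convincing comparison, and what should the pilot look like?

I'd use myo6b-driven, membrane-targeted GCaMP6s-CAAX and image the hair bundles during fluid-jet stimulation. It has fairly high calcium affinity and is established for detecting calcium entry through transduction channels, whereas a cytosolic or lower-affinity sensor could miss a small residual response. Request the line from Katie Kindt's lab, and follow Lukasz and Kindt's 2018 JoVE protocol. Meanwhile, inject your own Tol2 version into the carrier background as insurance and for mosaic practice larvae.

Pilot on five or so wild-type larvae at 5 dpf:

- Pin each on Sylgard under tricaine, inject about 125 µM alpha-bungarotoxin into the heart, then wash out the tricaine, which can dampen responses. Check that your animal approval covers this.
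- Place a pipette with a 30 to 50 µm tip about 100 µm from the neuromast, along its sensitive axis. Calibrate by filming kinocilial deflection, and confirm that the clamp delivers both push and pull.
- Image the bundle plane at 10 to 20 Hz during 0.5 to 2 second steps, about 30 seconds apart. Increase deflection until responses saturate, then repeat an early step to check for damage.

Move on once responses are repeatable and oppositely oriented cells answer to opposite directions. Motion is your main source of false positives, so confirm that responses vanish after about 15 minutes in 5 mM BAPTA, which breaks tip links.

For the comparison, start with eight to ten larvae per genotype across three clutches and three matched neuromasts each, genotyping afterwards. Average ten or more strong stimuli per direction, and set the response threshold from blank and BAPTA trials. Report fractional fluorescence change and the proportion of responding cells, with the larva as the replicate. Apply FM1-43 only after imaging, as it blocks the channel.

Your dye uptake makes a residual response plausible, and a directional, BAPTA-sensitive signal would be convincing. A flat trace is less conclusive, since strong sibling responses don't show that tiny rises are detectable. If your scope can image CFP/YFP, clone the higher-affinity YC-Nano50 now too, so you can recheck a negative result in separate mosaic mutants and siblings. It may be saturated at rest in hair cells, so confirm that it responds in siblings before reporting no detectable response in mutants. Startle can come from the ear, so it wouldn't contradict a silent lateral line.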